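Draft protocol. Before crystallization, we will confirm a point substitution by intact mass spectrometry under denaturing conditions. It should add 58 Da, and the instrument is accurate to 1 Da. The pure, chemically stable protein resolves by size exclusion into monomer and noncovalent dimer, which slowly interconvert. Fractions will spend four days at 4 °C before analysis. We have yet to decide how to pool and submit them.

Comments. The obvious worry is that the mass difference is too small, but it far exceeds the instrument's error.

The other concern is that a changeable sample will sit for days, trading its original form for another. Leftover DNA primers, for instance, become primer dimers when cooled with a still-active polymerase. Here the dimer fraction may well change. That would matter for crystal trays, where ageing can supply more dimer but only a freshly separated species may crystallize.

To mislead you, however, the change must affect what is measured. Denaturation releases identical chains from both forms, so every ratio gives the same chain mass.

1. Combine the peaks and refrigerate them as planned.
2. Desalt an aliquot into the usual acidic solvent.
3. Compare its mass with that calculated for the substituted chain.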